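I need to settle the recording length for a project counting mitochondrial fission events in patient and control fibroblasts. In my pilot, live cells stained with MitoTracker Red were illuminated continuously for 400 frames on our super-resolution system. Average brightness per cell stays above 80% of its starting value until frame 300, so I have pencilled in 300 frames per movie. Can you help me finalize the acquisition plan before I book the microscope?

Recalculate that limit before booking. Light-stressed mitochondria can shed this dye into the endoplasmic reticulum (ER), which keeps the cell average high. Your later frames could contain faint, injured mitochondria among stained ER tubules, making fission counts unreliable.

1. Segment the pilot with an automatic threshold recomputed at each time point. Inspect the masks, and stop the analysis where they admit ER or miss faint mitochondria.
2. Using unfiltered images on a constant intensity scale, measure the mitochondrial mean M and cell-free background B. Overlay [M(n) − B(n)]/[M(1) − B(1)] on your existing curve and find where it reaches 0.8.
3. Measure cytoplasm beyond a slightly enlarged mask, O, and follow (O − B)/(M − B). This is an informal indicator, so confirm a rise with an ER marker.
4. In the reconstructions, find when tubule width at half maximum has grown by a quarter.

End your movies comfortably before the earliest of signal loss, ER staining or swelling. Check both cell lines, since their light tolerance may differ, and use the shorter window for both.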